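A quick look at a ribosome gradient can suggest that the splitting factor ZNF598 is working when it is absent. Splitting can leave messenger RNAs with an extra small subunit, but a stalling drug produces the same peaks without ZNF598, possibly from initiation complexes that sediment equally far.

A slow band of guanine-rich DNA is similarly taken for several strands joined together. Yet one strand with a particular arrangement of loops can move just as slowly. The physics differs, but both readings assume that a location admits only one occupant.

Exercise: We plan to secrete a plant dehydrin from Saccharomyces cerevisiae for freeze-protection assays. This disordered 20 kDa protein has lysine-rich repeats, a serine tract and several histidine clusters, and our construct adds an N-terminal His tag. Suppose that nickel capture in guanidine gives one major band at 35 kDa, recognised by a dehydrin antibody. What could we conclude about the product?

Solution: Location is again doing the identifying. The whole dehydrin is the expected occupant, and a sugar-laden fragment is the alternative, slowed by glycans as the DNA is by its loops. Lysines offer cleavage sites and serines offer O-mannosylation sites. Assuming completeness could lead us to blame weak protection on a protein we never really tested.

The band contains dehydrin sequence, but its length is unknown. In Pichia, O-glycosylated pieces of κ-casein can run far above the intact mass and copurify without their tag, even in guanidine, probably through native histidines. Whether dehydrin does this in another yeast needs checking. Probe for the tag, sequence the band's N-terminus, and examine a C-terminally tagged version. If it is such a fragment, it should show a missing end and shift down with α-mannosidase. Until both ends are found, report it as "35 kDa apparent mass, possibly truncated".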